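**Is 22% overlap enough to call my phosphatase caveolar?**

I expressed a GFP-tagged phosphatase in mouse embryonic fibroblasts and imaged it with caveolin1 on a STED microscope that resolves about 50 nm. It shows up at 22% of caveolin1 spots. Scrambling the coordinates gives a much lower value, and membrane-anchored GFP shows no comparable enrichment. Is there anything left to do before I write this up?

**Best answer**

Yes, you need clathrin as a third color in the same sample. Caveolae are about 100 nm across and commonly touch clathrin-coated structures, so a protein on a clathrin rim can blur into the caveola next door. Either that or real binding to a subset can give about 20% overlap. Scrambling erases the adjacency, and membrane GFP does not collect at clathrin, so your controls cannot tell the two apart.

1. Unroof the cells by squirting 2% paraformaldehyde through a 19-gauge needle onto them in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Postfix in 4% paraformaldehyde.
2. Stain with an Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Use 775 nm depletion for the first two and 592 nm for the third.
3. Calibrate scoring with parallel samples, substituting cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.
4. Mark each caveola positive or negative for above-background phosphatase within about 75 nm of its center. The positive fraction is the occupancy. Score clathrin structures as well, rims included.
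5. Make the key comparison by recalculating occupancy for caveolae near and far from clathrin. Begin with a boundary 100–150 nm from the clathrin edge, about one caveolar radius plus your resolution. This split has not been validated, so check that moving the boundary preserves your answer.
6. Average about 100 aligned caveolae and compare radial profiles with caveolin1. Examine single spots too, as averages can hide a subset.

Call the phosphatase caveolar if it tracks caveolae, remains away from clathrin, and beats both chance and dynamin2. If it appears only beside clathrin, the claim is unproven.

Confirm with an antibody to the endogenous protein, and settle borderline results by correlating STED with platinum replica electron microscopy. A negative result would still allow transient, sparse, or easily lost binding.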